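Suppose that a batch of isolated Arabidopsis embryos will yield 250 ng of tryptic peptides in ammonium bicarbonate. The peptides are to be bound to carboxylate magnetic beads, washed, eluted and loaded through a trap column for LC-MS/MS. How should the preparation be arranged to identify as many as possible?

A peptide is identified only if enough reaches the spectrometer. That amount equals the starting amount, times the fraction surviving clean-up, times the fraction surviving the vial and LC system.

For unprocessed digest, the first fraction is one. Plain bead clean-up (SP2) lowers it, and at 250 ng identifications fall. Yet unprocessed digest need not be the ceiling, since the second fraction can also be below one.

Adding mixed-length polyethylene glycol (PEG) before SP2 does beat unprocessed digest, in identifications and signal. Hydrophobic peptides gain most, so it probably limits adsorption, at either stage.

Make a 2% aqueous stock of equal parts PEG 200, 400, 600, 3000, 4000 and 8000. Stock volume equals sample volume times target concentration divided by stock concentration, so 0.1% in a final 15 µL takes 0.75 µL. For 0.01%, dilute the stock tenfold first. Avoid 1%, which erases the net identification gain.

Clean aliquots at 0, 0.01 and 0.1%, and run them beside unprocessed digest with matching vial additive. Keep the smallest dose that delivers the whole gain without widening peaks.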